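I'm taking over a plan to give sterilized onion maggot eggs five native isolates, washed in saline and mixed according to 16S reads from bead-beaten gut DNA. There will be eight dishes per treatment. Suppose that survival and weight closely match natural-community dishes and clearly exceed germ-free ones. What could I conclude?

Leftover broth might feed larvae, but washing removes it.

I pause at reads becoming cell proportions, because a marker that is plentiful in some cells overstates their numbers. With rRNA, this can inflate the dominant strain's share and turn helpful bacteria into a mixture worse than none. But that requires reads that reflect ribosome content, and mine will come from DNA, the appropriate default.

Experience varies among labs, so even a DNA recipe needs checking, which my two controls already provide. I'll proceed as written and compare by dish. The supposed result would let me say that these five strains, at these proportions and this dose, support larval survival and growth in our colony about as well as the natural community.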